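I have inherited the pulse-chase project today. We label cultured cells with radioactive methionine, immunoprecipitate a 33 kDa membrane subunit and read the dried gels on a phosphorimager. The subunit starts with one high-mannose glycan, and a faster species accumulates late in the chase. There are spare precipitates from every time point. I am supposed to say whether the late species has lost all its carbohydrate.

Would I recognise a last remaining sugar? I could dismiss 0.2 kDa as invisible, yet the GlcNAc that Endo H leaves can noticeably retard a membrane protein this small. That is thinly documented, so I need my own check.

I'll digest time-zero material completely, half with Endo H and half with PNGase F, then run Endo H, PNGase F and late-chase lanes consecutively. Given a repeatable step between the digests, a late band matching the lower one supports total loss. Without that step, my images cannot tell one sugar from none.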